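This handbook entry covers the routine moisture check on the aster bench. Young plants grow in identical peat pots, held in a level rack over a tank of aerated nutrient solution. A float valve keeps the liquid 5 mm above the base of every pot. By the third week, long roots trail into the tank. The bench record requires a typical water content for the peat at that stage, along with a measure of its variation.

Use a random sample and report its mean. Sorting pots by their roots is needed when peat hangs above the liquid. There, as few as three roots clinging together across a 1–2 cm air gap can wick enough to keep a pot above 70% water by volume, while pots whose roots have not crossed dry out. On this bench every base is submerged, so all pots take up solution directly, whatever their roots do.

1. Confirm that the solution is at its usual level, and record that level and the pot height. Peat holds less water the higher it sits above the liquid, so later readers will need both figures.
2. Choose pots at random from the whole rack. Taking only those within easy reach could favour one set of light and airflow conditions.
3. Lift each pot, let it drip for the same short interval, and cut off the shoot. Consistent handling keeps drainage comparable, and water in the shoot should not count as peat moisture.
4. Weigh the pot at once and record its volume. Any delay allows evaporation, which lowers the result.
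5. Dry it in the oven until its weight stops changing, cool it in a desiccator, and weigh it again. Dry peat absorbs moisture if left in room air.
6. Calculate percent water by volume as 100 × grams lost / pot volume in cubic centimetres. This works because a gram of water occupies about one cubic centimetre.
7. Enter the mean, standard deviation and number of pots, noting that the bases stood in solution. One summary is appropriate because all the pots receive water in the same way.

Expect high readings. Direct contact with the solution is enough to explain them, and no further investigation of the roots is needed.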